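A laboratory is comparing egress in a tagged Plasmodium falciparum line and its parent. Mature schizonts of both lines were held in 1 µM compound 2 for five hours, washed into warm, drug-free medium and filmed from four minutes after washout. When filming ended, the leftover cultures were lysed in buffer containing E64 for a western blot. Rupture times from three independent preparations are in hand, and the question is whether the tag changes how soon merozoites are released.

These rupture times can be compared as recorded. E64 distorts timing when living schizonts are exposed to it on their way to egress. Besides blocking host cell rupture, it can roughly double the time to vacuole rupture and poration, and it may obscure differences between lines. Laboratories report mixed results on this, so anyone filming in E64 should check against an untreated sample. Here it appears only in the lysis buffer, after filming, and cannot have affected the movies.

Proceed with the usual analysis. Express each rupture as minutes since washout, adding the four minutes that passed before the first frame. Keep any cell that had already burst, and record it as rupturing at or before four minutes, since dropping it would make a fast line look slower. Plot cumulative rupture for each line, and report the fraction still intact at the end. Read off the time at which half the schizonts have ruptured, subtract the parental value from the tagged value within each preparation, and report the mean difference with its confidence interval.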